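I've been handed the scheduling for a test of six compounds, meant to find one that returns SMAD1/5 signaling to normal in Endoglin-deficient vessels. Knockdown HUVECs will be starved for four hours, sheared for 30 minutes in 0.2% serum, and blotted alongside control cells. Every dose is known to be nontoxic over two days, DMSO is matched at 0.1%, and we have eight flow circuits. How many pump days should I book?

Toxicity is what everyone asks about with compounds, but these doses are tolerated for much longer than I need.

The calendar really depends on whether the defect we're correcting belongs to the vessel or to the assay. We would be defining it with a normally plentiful input nearly removed. Under rationing, a system leans on its scavenging aids, and losing one causes trouble that may vanish when supplies return.

Endoglin is such an aid for BMP9, and 0.2% serum leaves at most about 30 pg/mL, too little to half-activate ALK1. That probably accounts for the weak early response of knockdown cells. We'd see low pSMAD1/5 and pick compounds that boost it. Yet in 20% serum the 30-minute deficit is undetectable, and after 24 hours of flow knockdown pushes the signal above control. That reversal is known from culture and unconfirmed in vessels, but it means our winner might push the wrong way.

I'll therefore book for unstarved cells in 20% serum, sampled at both 30 minutes and 24 hours. Six compounds plus vehicle-treated knockdown and control fill all eight circuits. Three replicates at each of 1 and 30 dyn/cm² make six overnight runs. Allowing two days apiece for the short run, ramping, long run and cleaning gives twelve days. Compounds will be ranked on bringing the 24-hour excess back to control levels without disturbing the early response.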